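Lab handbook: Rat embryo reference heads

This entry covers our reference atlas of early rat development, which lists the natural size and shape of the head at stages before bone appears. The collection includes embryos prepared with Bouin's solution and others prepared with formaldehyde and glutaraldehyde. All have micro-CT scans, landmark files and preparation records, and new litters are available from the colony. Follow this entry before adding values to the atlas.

1. Sort specimens by fixation protocol, and do not pool raw sizes. In mouse embryos, Bouin's can reduce linear head size by around a quarter, while glutaraldehyde mixtures cost only several percent. A blanket 10–20% allowance would undercorrect one group and overcorrect the other.

2. Split fresh litters across our protocols and count tail somites. This keeps litter and stage from being mistaken for fixative effects. We need our own calibration because findings are inconsistent across labs and may not transfer to rats.

3. Photograph every embryo submerged when fresh, after fixation and after scanning. Keep its resting position constant, because a tilt can imitate deformation.

4. Place identical landmarks and calculate centroid size, the square root of their summed squared distances from the centroid. Divide each step's mean by the fresh mean to find the fraction retained.

5. Divide each archived size by its protocol's fraction after scanning. This step matters most. Pending calibration, the mouse Bouin's value of 0.735 provides a rough placeholder, turning 3.6 mm into about 4.9 mm. Adding back the lost percentage falls short because that loss was a share of the larger, fresh size. Take no cube root, as the measure is already linear.

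6. Superimpose the landmarks, regress out somite stage, and calculate each embryo's Procrustes distance from its fresh configuration. Good size preservation does not ensure that shape survives scanning in air. For new material, first try overnight 4% formaldehyde with 5% glutaraldehyde, then an hour in iodinated contrast agent.

7. Reposition and remeasure about ten embryos on separate days. Processing effects are credible only when they exceed this error.

8. Enter the measured size, factor and rounded estimate so that others can revise them. Note that applying a photographic factor to three-dimensional landmarks assumes similar shrinkage on every axis.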